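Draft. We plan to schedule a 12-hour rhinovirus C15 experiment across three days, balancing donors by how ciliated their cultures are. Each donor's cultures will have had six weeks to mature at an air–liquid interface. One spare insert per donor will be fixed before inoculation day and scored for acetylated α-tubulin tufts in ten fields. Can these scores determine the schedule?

Comments. Recognising cells by a fragile structure is risky when a treatment can strip it away, because damaged cells then seem to be another type. After rhinovirus C infection, ciliated cells can lose their tufts while retaining the transcription factor FOXJ1. Reports conflict, so work on infected cells should check for this, using FOXJ1 for identity and scoring cilia separately.

That error requires infection before scoring. Your spare inserts never meet the virus, and they are mature, so tuft counts are a reasonable measure and the schedule can rest on them.

1. Stain the spare inserts for acetylated tubulin and nuclei as usual.
2. Calculate each donor's tufted percentage across the ten fields.
3. Rank the donors, and randomly distribute each successive trio across the three days.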